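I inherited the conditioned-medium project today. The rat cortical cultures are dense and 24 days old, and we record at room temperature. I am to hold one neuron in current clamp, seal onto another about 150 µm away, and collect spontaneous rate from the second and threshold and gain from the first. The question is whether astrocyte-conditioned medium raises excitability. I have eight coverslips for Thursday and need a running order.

I will let 10 minutes pass after the last seal before collecting anything, with 5 as my floor. Any retry resets the clock. Landing a pipette mechanically sets off a spreading calcium rise, and my first cell is well within reach. If it responds, recording straight away would capture minutes of extra excitability that I caused. Filling the tip with bath solution won't protect me, and flat input resistance won't prove recovery. The cell-attached log waits too. That part is precautionary, since the evidence concerns neighbors, so I'll check its rate for drift.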